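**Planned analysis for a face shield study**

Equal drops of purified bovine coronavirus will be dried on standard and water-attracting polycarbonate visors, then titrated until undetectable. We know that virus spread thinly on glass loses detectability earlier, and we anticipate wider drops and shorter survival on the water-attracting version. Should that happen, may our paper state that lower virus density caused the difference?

The paper may call lower density a probable contributor, but naming it as the cause would claim too much. For purified influenza virus and feline calicivirus on bare glass, density does control how long infectivity can be detected. On glass coatings free of antivirals, in cool, moist air, survival is some five to ten times briefer at a 20° contact angle than at 60°, whereas density predicts a factor of about two. Quicker drying, surface chemistry and incomplete recovery are all candidates for the balance.

For the visors, we will image drops against a scale, log their drying times and report concentration × volume / wetted area. A parallel arm will equalize density, with each concentration calculated as target density × footprint / drop volume. Both arms will include recovery measurements on freshly dried samples and use one detection limit.

We will compare the survival ratios of the two arms, with confidence intervals. Provided recovery is equal, we will credit density with only as much of the difference as matching eliminates, and ascribe the rest to drying or the visor material.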